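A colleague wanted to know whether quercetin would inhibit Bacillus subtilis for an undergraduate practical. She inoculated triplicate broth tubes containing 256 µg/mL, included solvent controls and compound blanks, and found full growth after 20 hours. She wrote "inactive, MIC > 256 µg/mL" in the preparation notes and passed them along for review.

The notes should say "no inhibition at 256 µg/mL after 20 hours; MIC not determined." Some flavonols inhibit S. aureus yet allow growth at two to four times their MIC, so one high dose cannot exclude activity below it. Reports are mixed, and B. subtilis may behave differently. She should check with twofold steps from 8 to 512 µg/mL, keeping solvent equal, reading every tube against its blank, and repeating any inhibition. Only growth throughout that series supports an MIC above its top concentration.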